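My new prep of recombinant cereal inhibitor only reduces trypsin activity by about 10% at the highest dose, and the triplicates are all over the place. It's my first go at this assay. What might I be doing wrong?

I'd suspect the assay first, since 10% with scattered triplicates may be no inhibition at all. Run eight trypsin-only wells and a soybean trypsin inhibitor control, then work through these:

- If trypsin alone varies by over 10%, use master mixes, pipette at least 10 µL, avoid bubbles and start with a multichannel. BAPNA precipitates easily, so dilute it into warm buffer.
- If rates curve or the control inhibits poorly, use less trypsin, freshly diluted from stock in 1 mM HCl. Assay at pH 8 with 10 mM calcium chloride and use initial slopes.
- If the control works, preincubate your protein for 15 minutes at tenfold molar excess over trypsin.

If that fails, check folding with reducing and nonreducing gels, and confirm the target, because many cereal inhibitors block amylase or subtilisin instead. Recombinant wheat amylase/trypsin inhibitors can lack both namesake activities, so if yours is CM3 from human cells, try α-glucosidase, which it may still inhibit.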